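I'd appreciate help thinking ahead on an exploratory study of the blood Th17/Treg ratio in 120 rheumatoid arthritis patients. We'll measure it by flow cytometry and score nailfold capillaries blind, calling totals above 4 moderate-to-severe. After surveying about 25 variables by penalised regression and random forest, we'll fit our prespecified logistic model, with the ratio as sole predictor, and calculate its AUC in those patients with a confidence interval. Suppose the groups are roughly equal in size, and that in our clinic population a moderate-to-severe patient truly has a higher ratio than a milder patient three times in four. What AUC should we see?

I start from what AUC measures: the probability that a randomly chosen moderate-to-severe patient scores higher than a randomly chosen milder one. For the ratio in this population, that is three in four.

Could fitting and evaluating on the same patients inflate it? With one predictor entered as a single term, logistic regression preserves the patients' ranking whenever the slope is positive, so the model's AUC equals that of the raw ratio. Its only freedom to exploit chance is in choosing the direction. With about 60 patients per group, I estimate a standard error of roughly 0.045, which puts 0.75 more than five standard errors above 0.5. A reversed slope is therefore very unlikely, and the optimism is negligible.

I also wonder about the survey of 25 variables, since picking the best performer would flatter it. Here, though, the ratio model is prespecified, so the survey has no influence on what is fitted.

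I would expect an AUC of about 0.75, with a 95% confidence interval of roughly 0.66 to 0.84.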